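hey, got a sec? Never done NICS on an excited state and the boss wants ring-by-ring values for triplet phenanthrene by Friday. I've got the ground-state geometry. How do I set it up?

Optimize the triplet from your geometry, then run NMR on it with unrestricted DFT. Friday is realistic. In Gaussian:

- Run UB3LYP/6-311+G(d,p) Opt Freq with charge 0 and multiplicity 3. Check for no imaginary frequencies and S squared near 2, then confirm with a separate Stable=Opt job.
- Put the molecule in the xy plane and add a Bq ghost atom 1 Å above each ring center.
- Run NMR=GIAO NoSymm at the same level, still as a triplet.
- Negate each probe's ZZ shielding to get NICS(1)zz. Clearly negative means aromatic and clearly positive antiaromatic.
- Repeat the NMR with UHF, which usually errs the opposite way, since UB3LYP can exaggerate triplet antiaromaticity even with good S squared. If modest values straddle zero, report both and call that ring probably nonaromatic.

Run the ground state for comparison, plus benzene as a check (about -29 ppm). If your boss wants vertical values, skip the triplet optimization, and either way state which geometry you used.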